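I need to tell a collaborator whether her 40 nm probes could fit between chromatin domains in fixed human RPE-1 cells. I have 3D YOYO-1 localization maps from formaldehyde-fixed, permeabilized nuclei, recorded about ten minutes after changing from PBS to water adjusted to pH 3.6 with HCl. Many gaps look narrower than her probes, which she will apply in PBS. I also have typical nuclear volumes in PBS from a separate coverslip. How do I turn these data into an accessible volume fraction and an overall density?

Please hold off on telling her that the probes will not fit. Your maps show nuclei after sudden acidification, which can remove roughly 40% of their volume despite fixation and low salt. Her probes will encounter nuclei that have not contracted.

For density, estimate the imaged volume as 0.6 × V, where V is the PBS volume. With N localizations per whole nucleus, density during recording is N/(0.6 × V), about 1.7 times N/V. State which volume you used. The factor comes from scant data on one human line, so treat it as provisional.

Uniform contraction would shorten lengths about 16%, but individual gaps may behave differently, so rescaling cannot settle accessibility. You need new maps, acidified slowly.

1. Pulse cells with EdU for about 12 minutes, fix, permeabilize and attach a far-red dye.
2. Digest RNA, apply about 12 nM YOYO-1 for 45–60 minutes, wash and collect confocal stacks in PBS.
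3. Mix 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose in PBS, and seal it onto the cells immediately. Stored mixture has already turned acidic.
4. Allow three to five hours, watching a second preparation approach pH 3.7. This greatly reduces distortion and yields more localizations, which also helps you avoid mistaking poorly sampled regions for gaps.
5. Acquire at 1–2 kW/cm² near 490 nm once brightness has dropped to about 20% and flashes are isolated.
6. Repeat the stacks on the same nuclei, comparing volumes, nearest-neighbor focus distances and focus counts. Losing about a tenth of the foci can slightly inflate distances.
7. Segment the new maps without rescaling and calculate the fraction of the nucleus that can accommodate a 40 nm sphere.

Confocal agreement cannot guarantee that gaps this small survived, so give her the fraction as an estimate.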